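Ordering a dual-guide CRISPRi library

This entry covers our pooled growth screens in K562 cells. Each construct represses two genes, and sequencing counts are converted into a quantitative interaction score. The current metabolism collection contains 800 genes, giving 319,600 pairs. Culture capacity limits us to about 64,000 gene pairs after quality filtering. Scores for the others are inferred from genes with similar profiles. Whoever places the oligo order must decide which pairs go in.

1. Calculate usable coverage, f, because it decides the layout. Scatter pairs at 60% or more, and prefer a reference panel at 50% or less. The interval between is unsettled. Ours is 20%.
2. Compare overlaps. Scattering leaves two of N genes about Nf² common partners, only 32 here, which probably makes neighbor selection noisy.
3. Set aside 2,000 pairs for validation, then take the largest m with m(N − m) + m(m − 1)/2 within the remainder. This buys 81 partners common to all genes.
4. Choose those 81 at random and pair each with every other gene, including fellow members. Complete profiles are what create the overlap, although genes resembling no member may still be predicted badly.
5. Draw the validation pairs randomly among non-panel genes, since panel pairs may misrepresent that block. Exclude their scores from similarities and features, then correlate them with predictions.
6. Before ordering, repeatedly mask a comparable dense screen under both layouts, if one exists. Experience varies between labs, so the gain needs checking in our system.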